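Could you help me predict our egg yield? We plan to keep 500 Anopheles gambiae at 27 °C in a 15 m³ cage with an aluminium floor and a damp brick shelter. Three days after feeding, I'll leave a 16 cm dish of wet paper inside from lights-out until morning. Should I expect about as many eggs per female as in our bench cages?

You are offering a very small target on a very large, shiny background. When a background imitates the cue that animals search for, many can end up using it, and whatever they leave there escapes the count. Your aluminium probably resembles water, while the unlit dish is hard to find. Expect the dish to understate production, by an unknown amount, in a way easily mistaken for poor feeding.

These females often lay on the floor of such cages in unbroken darkness, so give the dish some light. Set it beside the bricks before dusk, and aim a cool lamp at it, using the faintest setting that picks it out. Leave that on all night, on a supply the room timer cannot cut, and inspect the floor for eggs when you collect.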